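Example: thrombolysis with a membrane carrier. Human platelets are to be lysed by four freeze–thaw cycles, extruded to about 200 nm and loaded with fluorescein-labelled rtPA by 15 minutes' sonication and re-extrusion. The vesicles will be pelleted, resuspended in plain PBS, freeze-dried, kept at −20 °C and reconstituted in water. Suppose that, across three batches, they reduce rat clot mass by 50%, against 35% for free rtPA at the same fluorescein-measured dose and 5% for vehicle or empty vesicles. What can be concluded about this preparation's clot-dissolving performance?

rtPA converts plasminogen to plasmin, which digests the fibrin holding a clot together. Platelet membrane vesicles retain adhesion proteins that can help concentrate their cargo at the clot. Free rtPA at a matched dose shows what the drug achieves alone, while empty vesicles show whether the carrier itself reduces clot mass.

The step that gives pause is freeze-drying in plain PBS. Without a protective sugar such as trehalose, vesicles can fuse, aggregate and leak, so the reconstituted material may no longer consist of uniform 200 nm particles. Could that undermine the comparison? The clots were treated with the reconstituted material, so any damage is already included in its measured performance. Leakage would make it behave more like free rtPA, and loss of enzyme activity would weaken it. Neither would create the advantage seen, and empty vesicles do no more than vehicle. Drying damage would matter to a claim about particle size or retained cargo, but it does not overturn this result.

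The preparation therefore dissolves clots better than free rtPA at the same measured dose in this rat model. It removes 50% of clot mass against 35%, a gain of 15 percentage points. After subtracting the 5% background, that is 45 against 30 points, or about 1.5 times the effect. Since the carrier alone is inactive, the benefit comes from formulating rtPA with it, and that benefit is present after drying, storage and reconstitution across three batches.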